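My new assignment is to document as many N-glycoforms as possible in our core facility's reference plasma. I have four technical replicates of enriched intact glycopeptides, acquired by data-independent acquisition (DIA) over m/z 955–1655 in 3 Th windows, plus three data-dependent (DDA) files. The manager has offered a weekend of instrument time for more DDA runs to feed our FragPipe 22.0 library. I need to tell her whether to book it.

The weekend alone will not buy a complete library. Under the default glyco-N-DIA settings, a glycan can be identified and still never be exported, simply because UniMod has no identifier for it. I should be prepared for only a little over half of the identifications to survive. A longer glycan list would hit the same barrier.

I can measure that today by counting distinct peptide-glycan pairs in the library, dividing by the count in the accepted DDA results, and checking vanished compositions against the builder's UniMod table.

The larger gain should come from running the four DIA files straight through Byonic, which works out precursor mass and charge from MS1. I will permit two precursors per scan, use 10 ppm precursor and 20 ppm fragment tolerances, filter each file to a 1% false discovery rate and keep recurring hits. Passing DIA off as DDA in MSFragger finds next to nothing, and DIA-Umpire is likely to be about fourfold shallower.

That ranking has a thin basis, and direct searching misses some library hits, so I will compare both lists and examine Y ions before booking anything.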